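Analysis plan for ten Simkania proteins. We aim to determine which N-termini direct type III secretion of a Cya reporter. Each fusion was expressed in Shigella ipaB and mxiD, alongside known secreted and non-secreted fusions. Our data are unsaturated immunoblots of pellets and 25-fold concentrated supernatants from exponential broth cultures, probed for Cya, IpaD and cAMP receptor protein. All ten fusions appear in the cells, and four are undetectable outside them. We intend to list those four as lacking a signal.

The usual reading is that a fusion which is made but never seen outside the cells has no signal. That reading fails on colony blots, where secreted fusions can leave no halo and every blank needs a liquid-culture test. Our observations already come from concentrated broth supernatants, so we will apply the usual reading without another round of testing.

1. We will verify each transformant's controls. The cAMP receptor protein must be confined to the pellet, ruling out lysis, and IpaD must be present in the ipaB supernatant, showing active secretion. Any failure will leave that candidate unresolved.
2. Provided those controls pass, we will record the four expressed fusions with empty supernatant lanes as "no signal".
3. For the other six, we will measure supernatant intensity S and pellet intensity P and compute (S/c)/(S/c + P). Here c is the culture volume represented in the supernatant lane divided by that in the pellet lane.
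4. In the absence of a validated cutoff, we will compare these fractions with our reference fusions. A clear share released by ipaB but not mxiD will count as "signal". A mere trace from a very abundant fusion will count as "no signal", and release by mxiD will be marked unresolved.
5. For each negative, we will review the annotated start codon and compare orthologs to check that the right segment was fused. Prediction scores will not override the blots.
6. We will tabulate every call with liquid culture named as its supporting assay.

Our conclusions will concern recognition of these fusions by Shigella. A negative fusion may present a real signal poorly, and a positive one does not demonstrate delivery to the host by Simkania.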